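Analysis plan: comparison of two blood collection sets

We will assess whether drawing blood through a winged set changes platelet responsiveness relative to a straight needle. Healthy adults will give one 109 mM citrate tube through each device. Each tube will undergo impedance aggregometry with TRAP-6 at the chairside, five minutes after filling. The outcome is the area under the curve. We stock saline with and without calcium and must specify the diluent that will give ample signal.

A hasty analysis would assume that calcium maximises the signal and could mistake low readings for platelet damage during collection. In blood this fresh, calcium-containing diluent gives about 70% of its eventual TRAP response. Plain saline gives its full response straight away and apparently exceeds it. Calcium's advantage belongs to blood rested for 30–120 minutes.

We will therefore use 154 mM NaCl without calcium for both devices and time each tube from its own draw. Equal 300 µL volumes of blood and warm saline will incubate for three minutes at 37 °C before receiving 20 µL of 1 mM TRAP-6. Recording will last six minutes.

Because support for the early ranking is narrow, we will first split samples from several donors between both diluents at five and 30 minutes. For each time, we will estimate the mean saline-minus-calcium difference with a confidence interval, then finalise the diluent.

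The main analysis will report the mean within-person difference between devices, its confidence interval and the actual delays.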